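**Handout: Where did the signal come from?**

In an unbuffered plant extract, about half the arogenate can turn into phenylalanine. Mild acidity is enough. Plants rich in this precursor therefore seem richer in phenylalanine than they are, and labelled phenylalanine standards miss the error because they track only losses. More generally, an analysis can manufacture its target from a plentiful relative.

**Exercise**

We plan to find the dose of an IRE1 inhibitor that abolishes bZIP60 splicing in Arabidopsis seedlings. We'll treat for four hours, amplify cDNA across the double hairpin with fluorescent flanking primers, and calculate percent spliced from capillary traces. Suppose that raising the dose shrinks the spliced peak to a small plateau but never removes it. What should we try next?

**Solution**

Here too, a scarce form is measured after its abundant relative has passed through a reaction, and even slight conversion could supply the remainder. Unspliced template corresponds to arogenate, PCR to the extraction, and the short product to phenylalanine. Residual splicing will read high, so an effective inhibitor could be rejected as incomplete.

PCR does generate a small, reproducible spliced-size peak from wholly unspliced bZIP60, probably owing to the hairpins. Alkaline extraction protects arogenate, but no equivalent prevention is established here, so the background must be measured.

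Before raising the dose again, amplify replicates of genomic DNA, which contains no spliced molecules. Match the samples' unspliced input, primers, polymerase and cycling, and subtract the resulting signal. Test linearity by dilution. If detecting the small peak saturates the large one, replace percentages with background-corrected copies per microgram, using a standard curve of spliced RNA.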